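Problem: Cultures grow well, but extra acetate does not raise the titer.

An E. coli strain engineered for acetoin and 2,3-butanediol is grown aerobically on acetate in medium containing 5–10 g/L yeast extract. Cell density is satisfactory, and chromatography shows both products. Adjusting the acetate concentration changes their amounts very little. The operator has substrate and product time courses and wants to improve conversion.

A measured titer includes product made from every carbon source in the broth, and at these concentrations yeast extract can account for nearly all of it. Confirm this by leaving acetate out of a matched culture. Net yield is the difference in combined acetoin and butanediol divided by the acetate consumed. A value near zero calls for reformulation, since correcting the number leaves the culture unchanged.

**Remedy:** Move to well-buffered mineral medium with trace metals, 5 g/L acetate and 0.88 g/L aspartate, supplied once at inoculation. Per liter, add 4.5 mg thiamine, 7.5 mg nicotinic acid, 6.8 mg pantothenate, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate. Favor an ldhA adhE deletion host, even with ample oxygen. Start washed cells at OD600 0.5 and 30°C.

**Verification:** Retain the control, because aspartate also contributes some product. Look for roughly 0.25 g/L net in flasks and continued production after aspartate is exhausted. Support is limited to E. coli W derivatives, so check a range of doses, including none, in your strain.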